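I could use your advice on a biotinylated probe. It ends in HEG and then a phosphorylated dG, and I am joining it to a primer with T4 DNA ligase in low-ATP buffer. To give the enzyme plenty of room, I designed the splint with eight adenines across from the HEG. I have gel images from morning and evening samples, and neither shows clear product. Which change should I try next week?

Blank product lanes like these arise when the splint holds the ends farther apart than the tether can reach. HEG usually covers about 19 Å, and eight stacked adenines cover around 30 Å. Reorder the splint with just two thymidines there, a length that fits, and rerun it beside the original. Extra room only works if the surplus bases loop out, which thymidines appear to do far more readily. At six bases, expect about a fortyfold advantage over adenines, but at eight even thymidines do badly, so shorten the stretch as well.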